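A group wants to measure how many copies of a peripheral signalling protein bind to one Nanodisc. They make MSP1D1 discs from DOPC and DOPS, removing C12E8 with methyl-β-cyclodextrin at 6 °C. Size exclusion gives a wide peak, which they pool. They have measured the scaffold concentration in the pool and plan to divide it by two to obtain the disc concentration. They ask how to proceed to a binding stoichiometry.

Binding stoichiometry equals bound protein divided by disc concentration. Taking that denominator as half the scaffold concentration assumes that all scaffold belongs to proper two-belt discs, which a wide peak does not establish.

Consider how the peak arises. Cyclodextrin takes up detergent quickly, and lipids must redistribute as it leaves. Cooling slows that exchange even in fluid DOPC and DOPS. This is the likely reason that cold assembly yields fewer regular discs and more oversized particles. Since extra time at a cool temperature is no reliable substitute, warmth must be supplied while the detergent is being captured.

The discs should therefore be remade. Calculate total C12E8 as mM = 18.6 × percent (w/v), counting the lipid stock. Warm the glycerol-free mixture to 30 °C for 5 minutes, mix in equimolar cyclodextrin in one addition, and incubate there for 10–15 minutes. Then spin at 100,000 × g for 20 minutes at 4 °C and perform cold, detergent-free size exclusion.

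Pool the sharp 280 nm peak, remeasure its scaffold concentration, and use half that value in the binding calculation.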